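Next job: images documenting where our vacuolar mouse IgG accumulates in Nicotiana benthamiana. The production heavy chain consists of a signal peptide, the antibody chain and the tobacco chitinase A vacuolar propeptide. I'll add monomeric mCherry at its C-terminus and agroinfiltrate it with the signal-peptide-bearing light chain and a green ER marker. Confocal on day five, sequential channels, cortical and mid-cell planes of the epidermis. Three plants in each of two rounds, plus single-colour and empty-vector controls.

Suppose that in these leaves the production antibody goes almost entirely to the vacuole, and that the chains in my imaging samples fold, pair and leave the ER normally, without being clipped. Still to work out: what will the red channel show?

The tobacco chitinase A propeptide is a C-terminal vacuolar sorting signal. It has to be exposed at the very end of the protein for the sorting machinery to recognise it, and even small additions can impair it. Adding mCherry after it places the signal internally, ahead of a whole folded domain. Nothing is clipped in these samples, so the free end will not be restored.

The fusion will still enter the ER, pair with light chain and leave normally. Without a working vacuolar signal, it will then follow the default route and be secreted.

The red channel should therefore show mainly apoplast. Mid-cell planes will have jigsaw-shaped outlines outside the green ER layer, with largely dark vacuoles. Cortical planes may show faint ER signal from protein in transit. mCherry tolerates the acidic apoplast well enough to be visible, and plasmolysis should leave red in the wall and the space around the retracted protoplast.

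Those images would misrepresent the production antibody, which does go to the vacuole. The planned controls would not expose the error, because the fluorescence is real and the tag has changed the destination.

Redesign before infiltrating: signal peptide, heavy chain, linker, mCherry, then propeptide followed immediately by the stop codon. Alternatively, leave the production heavy chain unchanged and tag the light chain. Include a version lacking the propeptide as a secreted reference. The corrected construct should fill the central vacuole with red.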